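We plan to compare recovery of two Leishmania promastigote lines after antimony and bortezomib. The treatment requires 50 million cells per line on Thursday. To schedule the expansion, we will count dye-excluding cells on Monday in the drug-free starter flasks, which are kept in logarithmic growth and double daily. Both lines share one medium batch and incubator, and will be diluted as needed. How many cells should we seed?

Unequal culture conditions are the obvious concern, but the medium and incubator are shared.

The forecast does turn a sign of survival into a promise of growth. Such forecasts run high when cells can stay intact after losing a more demanding ability. Following drug arrest, promastigotes can remain dye-excluding and GFP-positive while most cultures fail to regrow, and the better-staining line may recover worse.

Monday's flasks contain no such arrested population. They have yet to meet either drug, and their daily doubling already demonstrates the ability being predicted.

The ordinary calculation therefore holds. Three doublings give an eightfold increase, so 6.25 million cells would just suffice. Seed about eight million dye-excluding cells per line to cover handling losses, and harvest on Thursday.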